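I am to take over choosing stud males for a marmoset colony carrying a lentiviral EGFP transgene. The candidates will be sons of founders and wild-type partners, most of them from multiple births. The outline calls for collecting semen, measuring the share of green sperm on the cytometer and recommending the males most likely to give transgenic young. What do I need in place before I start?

Above all I need DNA, because the green share cannot rank these animals. A non-carrier with a transgenic littermate can put roughly a third of his sperm in the gate, while a founder below a tenth can still sire transgenic young. Excluding dead cells, doublets, round cells and debris won't rescue the comparison. The whole sperm peak can slide upward, so I would be measuring how far it crosses a line.

I'll therefore extract sperm DNA from every candidate and run transgene PCR. A host gene will show that the DNA amplifies, wild-type DNA will be my negative, and diluted carrier DNA will show how little I can detect.

For confirmation, blood or a fresh skin punch would be convenient, but littermate cells routinely make both positive in non-carriers. I need to book culture time instead. I'll grow skin fibroblasts, freeze them, thaw them, reculture for at least 5 days, and then run transgene PCR alongside beta-actin.

My recommendation will list only males that are positive in both sperm DNA and treated fibroblasts.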